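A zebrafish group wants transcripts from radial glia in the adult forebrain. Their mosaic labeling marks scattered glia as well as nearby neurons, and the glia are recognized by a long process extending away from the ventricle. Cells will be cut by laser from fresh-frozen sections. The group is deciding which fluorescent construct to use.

A process is visible only if fluorophore remains inside it or attached to it. Freezing and thawing breach the membrane, giving a dissolved protein a way out while the section air-dries. There are consequently two remedies.

One is to shorten the time available for escape. Embedding fresh and keeping sections frozen until rapid dehydration can retain EGFP or tdTomato in somata, and deserves a pilot whenever somata suffice. It is unproven for processes.

The other is to anchor the fluorophore. Farnesylation is insufficient, and nuclear retention reveals no shape. Direct fusion to a multipass transmembrane protein preserves the outline, and YFP stays fluorescent through the solvents. This leads to ChR2-YFP or eNpHR3.0-YFP, without a 2A or IRES that would free the YFP.

Because outlines overlap, label roughly one cell in ten. Air-dry 10–12 µm sections for five minutes, immerse in 75%, 95% and 100% ethanol for 30 seconds each, clear for one minute in xylene, and select at 40×. Fish tissue is untested, so first confirm that radial processes survive these steps without fixation.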